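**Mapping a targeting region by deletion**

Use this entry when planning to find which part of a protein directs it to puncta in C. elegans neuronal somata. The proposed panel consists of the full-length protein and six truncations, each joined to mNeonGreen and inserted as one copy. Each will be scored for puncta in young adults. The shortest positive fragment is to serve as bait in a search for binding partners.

Establish that the full-length puncta are real before choosing bait. Free mNeonGreen forms foci in some neuronal somata, so a fragment with no targeting activity could score positive. One copy gives weaker foci than overexpression, but still gives them.

1. Build the panel with monomeric EYFP and verify A206K. This matters most, because mEYFP alone stays diffuse even when overexpressed. Include it unfused, since that behaviour isn't established for every setting.
2. For existing mNeonGreen lines, add a tag-only line matched for promoter, expression, neurons and age. Score many somata, as only some have foci. Resemblance makes a positive suspect without refuting it.
3. Retag the full-length protein and the best fragment with mEYFP at similar expression, even if that control looks diffuse. Surviving puncta don't depend on mNeonGreen.
4. If puncta disappear, stain the corresponding untagged protein with an antibody. This distinguishes artefacts from real acidic compartments, where EYFP is quenched.
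5. Choose bait only from fragments confirmed by mEYFP or staining. Record other positives as possible tag artefacts.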